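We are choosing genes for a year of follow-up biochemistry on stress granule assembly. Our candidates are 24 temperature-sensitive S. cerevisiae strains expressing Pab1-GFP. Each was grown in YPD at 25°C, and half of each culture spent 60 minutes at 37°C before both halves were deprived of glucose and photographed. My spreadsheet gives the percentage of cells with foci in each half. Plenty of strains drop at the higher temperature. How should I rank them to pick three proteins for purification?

The 60 minutes at 37°C is what needs attention before any ranking. That treatment can inhibit granule formation even in wild-type yeast, so a drop relative to 25°C need not reflect loss of the mutant protein. Adding a wild type heated for the same hour may not rescue the comparison, because a real defect is invisible when the control also makes few granules. I would collect the data again with a brief shift.

1. Pilot the full procedure on wild type in your YPD, with holds of 0, 10, 20, 30 and 60 minutes at 37°C. Define induction as the percentage of starved cells with foci minus the percentage of fed cells with foci. Accept only holds that leave it near the unheated value. The onset and size of the inhibition are poorly established, so this check matters.
2. Grow the candidates and wild type to mid-log phase at 25°C and split them. Keep one half there, and resuspend the other in YPD already at 37°C for about 10 minutes.
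3. Wash portions of each half into medium with or without glucose, at that half's temperature, and image after 10 minutes.
4. Score coded images, counting at least 100 cells per condition in each of three biological replicates.
5. For each strain, subtract shifted induction from unshifted induction. Rank mutants by how far this loss exceeds the wild-type loss, and test the genotype-by-temperature interaction.

Should wild type respond poorly, make the hold shorter or cooler. Longer starvation is a poor remedy, since granules can start resolving by 30 minutes and slow mutants can catch up.

Some alleles will survive the brief shift, so retest negatives after an hour at a semi-permissive 33°C. Choose your three proteins from the reproducible hits, and leave negatives undecided until you have confirmed loss of protein or activity.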